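A bead on a spinning molecular motor often traces a blob. Keep only the beads that draw neat circles, and you throw away many working motors. You may even favour slow ones, while your kinetic fit looks perfectly respectable.

Similarly, DNA extracted from phenolic-rich roots with a soil kit can have dreadful purity ratios and still amplify. Reject it by absorbance and you waste usable samples. In both cases, a picture of the ideal specimen has become an entry requirement.

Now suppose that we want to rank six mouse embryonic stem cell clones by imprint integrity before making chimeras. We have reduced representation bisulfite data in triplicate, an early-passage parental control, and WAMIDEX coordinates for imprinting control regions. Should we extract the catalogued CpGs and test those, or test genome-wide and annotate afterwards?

Extracting first makes a CpG's address the entry requirement, so informative sites can vanish unexamined. Those just outside an interval are our blobs and our dirty extracts, and without them a damaged clone could rank too high.

Test genome-wide, then look. Most catalogue intervals serve well, but some split or truncate the real region. At Zac1, nearly all the signal can fall between two entries. Plot every covered CpG through the gaps and 1–2 kb beyond each end. Join or lengthen intervals where replicates show roughly 50% methylation in the parent and severe loss in an affected clone. Stop where that pattern or the coverage stops, and rank all six clones on the same revised boundaries.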